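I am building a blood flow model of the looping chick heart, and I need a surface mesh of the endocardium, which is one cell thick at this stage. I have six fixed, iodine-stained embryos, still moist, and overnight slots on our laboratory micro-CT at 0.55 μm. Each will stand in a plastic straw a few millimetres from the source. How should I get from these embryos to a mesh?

A whole night that close to the source exposes the endocardium to radiant heat, which can blur and buckle the surface you want to mesh. Drift correction cannot reverse that deformation, so wrap each straw in a few layers of reflective Mylar. Inside, support the embryo in just-melted cocoa butter and let it set. Although crystalline, it gives an even background at this resolution, so try thresholding to extract your surface. Evidence for the wrap is only qualitative, and you can check it by scanning a spare wrapped, then bare.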